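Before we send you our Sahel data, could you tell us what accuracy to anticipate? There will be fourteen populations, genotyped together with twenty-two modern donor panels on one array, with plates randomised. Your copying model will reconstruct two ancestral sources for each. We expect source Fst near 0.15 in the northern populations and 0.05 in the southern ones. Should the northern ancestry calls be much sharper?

Batch differences between donors and targets are the usual fear, but your joint, randomised genotyping takes care of that.

What remains is that the sources reach the model only through their surviving relatives. A wide separation can vanish along the way if each relative is about as close to one side as to the other. Should that describe your northern sources, 0.15 probably overstates what we can resolve, and the south could come out ahead.

So don't count on a northern advantage. Outside controlled simulations, expected accuracy can be practically independent of source Fst. On limited evidence, Rst is a better, if loose, indicator. We get it by squaring the difference in each panel's Fst to the two sources, scaling by the mean of those two values, and averaging. We'll rank all fourteen fits that way. For those at the bottom, northern or southern, we'll see whether both sources share a nearest panel and cross-check their dates with another method.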